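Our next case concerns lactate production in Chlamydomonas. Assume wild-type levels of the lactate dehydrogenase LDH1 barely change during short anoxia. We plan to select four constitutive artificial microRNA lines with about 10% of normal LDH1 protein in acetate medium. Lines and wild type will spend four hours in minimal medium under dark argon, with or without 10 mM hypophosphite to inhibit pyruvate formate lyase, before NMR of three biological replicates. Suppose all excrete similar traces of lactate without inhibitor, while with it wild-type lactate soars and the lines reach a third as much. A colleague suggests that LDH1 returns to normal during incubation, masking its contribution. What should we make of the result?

We notice that the knock-down was measured in acetate medium, whereas lactate was measured after dark anoxia in minimal medium. Silencing can weaken if a change of conditions turns down the promoter driving the microRNA, so we should ask what recovery would require here.

The lines start with a tenth of the normal protein. To catch up, they would have to lose their existing microRNA, rebuild the message and make the missing nine-tenths within four hours, all on the limited energy of fermentation. The construct is constitutive, and wild-type LDH1 barely changes during anoxia, so we have no reason to expect such a burst of synthesis. We also have a check within the experiment. The cells given hypophosphite spend the same four hours in the same medium, yet all four lines make only a third as much lactate as wild type. Had LDH1 returned to normal early enough to mask its contribution, that difference should largely have disappeared too. We can set the suggestion aside.

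The pattern follows from competition for pyruvate. With pyruvate formate lyase active, most fermentative flux goes to formate, acetate and ethanol. Very little goes to lactate, and that trickle could be supplied by the remaining LDH1 or by another minor route. When we block the lyase, pyruvate is diverted towards lactate, and the amount of LDH1 becomes limiting. We should not expect a tenth of the enzyme to give exactly a tenth of the product, because wild type may have spare capacity, and accumulating pyruvate and NADH can drive the remaining enzyme faster.

We conclude that LDH1 is responsible for most of the lactate made when pyruvate formate lyase is inhibited. It provides an overflow route, and its abundance does not limit the traces excreted during ordinary short anoxia.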